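Resin cleanup and targeted amplification are meant to enrich avian reovirus for sequencing. A culture-adapted control gives plenty of viral reads, possibly because its titer is higher, so it overpredicts the yield from field isolates.

Counting the marbles that mice bury is a way to test calming drugs. Ordinary mice bury plenty, but mothers with pups bury hardly any, leaving no decrease to detect. Each forecast fails because its reference differs in the very quantity being forecast.

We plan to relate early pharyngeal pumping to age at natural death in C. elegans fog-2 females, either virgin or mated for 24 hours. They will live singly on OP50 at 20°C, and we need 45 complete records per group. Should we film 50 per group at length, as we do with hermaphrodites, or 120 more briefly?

This plan also takes its yield from a convenient reference.

| Reference | Actual subject | Overestimate |
|---|---|---|
| Adapted virus | Field isolate | Viral reads |
| Ordinary mouse | Mother with pups | Marbles buried |
| Hermaphrodite | Spermless female | Complete records |

The cases share a logic, so the worm figures must come from worms. Fifty females could yield only about 22 records.

Choose 120. Vulval rupture can remove over half of virgins, although very few dry on the wall. One day's mating almost eliminates rupture but can cost half through internal hatching. Budget for 40–45% retention in both groups. Because findings elsewhere are mixed, verify this in a lifelong pilot, logging each exclusion by cause.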